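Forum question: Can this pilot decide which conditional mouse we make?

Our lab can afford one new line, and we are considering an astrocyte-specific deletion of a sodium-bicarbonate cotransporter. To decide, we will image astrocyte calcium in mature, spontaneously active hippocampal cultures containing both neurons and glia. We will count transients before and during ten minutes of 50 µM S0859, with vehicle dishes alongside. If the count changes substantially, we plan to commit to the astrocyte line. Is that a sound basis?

Best answer: No, because the pilot could give a striking result even if astrocyte transporters have no role in those transients. In mature hippocampal cultures, 50 µM S0859 blocks postsynaptic GABA-A responses in neurons, starting within 2–4 minutes. Your astrocytes sit beside active neurons and could respond indirectly to the loss of inhibition. Vehicle dishes, washout and pH imaging cannot separate that from a transport effect.

Here is how I would reach the decision.

1. Remove the 50 µM experiment in its present form. Imaging only the glia does not protect it.

2. If you want to try less drug, validate that dose first, since it is not established whether lower concentrations spare GABA-A responses. Patch neurons in matching cultures, stop spiking with 1 µM tetrodotoxin, and apply 30 µM isoguvacine, a GABA-A agonist, focally. Record responses before S0859 and across the exposure time you will use for imaging.

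3. If those responses decline, the drug cannot establish a transporter role in your signal. If they hold, this confound is unlikely and you can proceed to imaging.

4. Obtain independent evidence. Cultures from existing mice lacking the NBCe1 isoform are workable, and their neurons still respond to isoguvacine. Prepare them from embryos, because the animals die young, and compare astrocyte transients with those in wild-type littermate cultures. Other isoforms remain, so a negative result would not clear the whole family.

5. Treat cell type as a separate question. Neither a bath-applied drug nor a whole-animal deletion acts only on astrocytes.

Fully blocking GABA-A receptors throughout, in every dish, would also remove this confound, but you would then be studying a network without fast inhibition.

Count a drug effect towards your choice only if agonist responses survive and the independent manipulation agrees. Hold the money for the new line until you have that evidence or convincing genetic evidence on its own.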